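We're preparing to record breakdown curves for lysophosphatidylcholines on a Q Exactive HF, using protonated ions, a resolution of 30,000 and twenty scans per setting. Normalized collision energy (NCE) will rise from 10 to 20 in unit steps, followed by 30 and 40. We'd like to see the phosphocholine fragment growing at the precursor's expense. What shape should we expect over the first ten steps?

Your finest steps are packed against the lowest value that the software allows. Being allowed to enter a value doesn't guarantee a distinct effect, and at the extremes of a range, several neighbouring entries can amount to one treatment.

Eleven of your thirteen settings are exposed to that risk. I suspect that you'll see a level shelf followed by a bend, with too few points beyond it to describe the rise. A smooth curve forced through everything could then show gradual growth where your spectra show none.

My grounds are that lipid mediators on this model often give nearly constant relative intensities from NCE 10 to about 18. The cause isn't established, though a lower limit on delivered energy would account for it. Your ions differ in mass and chemistry, so any shelf may end elsewhere.

Compare replicates at 10, 18 and 20 first. Keep low points if 10 and 18 differ, and look higher if all three match. If only 20 stands apart, switch to 10, 18, 20, 22, 24, 27, 32 and 40, put your spare settings in the twenties, and report fitted intensities only above 18.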